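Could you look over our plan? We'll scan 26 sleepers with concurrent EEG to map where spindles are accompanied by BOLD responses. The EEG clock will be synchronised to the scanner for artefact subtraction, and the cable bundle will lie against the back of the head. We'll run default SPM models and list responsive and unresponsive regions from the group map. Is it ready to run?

Most people would query gradient artefacts in the EEG, but your synchronised subtraction addresses those. My concern is that you'll report absences after an automatic intensity screen. Such screens shed real signals at the dim end without warning. Metabolite software, for instance, can keep strong ions while dropping their weak partners, so the output looks sound.

SPM likewise drops voxels below 80% of the global mean, even in a single sleeper, and those could land on your unresponsive list.

Add one stage before running. EEG gear, probably its cables, can darken cortex enough to exclude it from testing. Inspect everyone's mean image, and measure regional coverage in each mask. Where excluded tissue retains signal, multiply the normalised, smoothed volumes by the ratio of group to individual mean images, refit and recheck. List anything unrecoverable as not assessable.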